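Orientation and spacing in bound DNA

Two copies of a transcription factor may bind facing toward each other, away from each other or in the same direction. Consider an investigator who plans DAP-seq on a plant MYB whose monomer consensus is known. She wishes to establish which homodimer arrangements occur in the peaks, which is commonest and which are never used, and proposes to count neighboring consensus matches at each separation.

DAP-seq peaks arise when a protein captures fragments of genomic DNA, whether or not their sites resemble its known consensus. In a MYB dimer that is everted, or outward-facing, with a gap of 0–1 bp, one half can prefer entirely different bases from the monomer. The fragment is captured, but the pair goes uncounted. Such a site can be the commonest dimer site, occupying about a tenth of top peaks. It is established for Arabidopsis AtMYB2 in vitro. Some relatives also have altered halves, though most lack these particular sites, so other proteins call for a check.

The first step below is the decisive one, because it lets the protein define both halves.

1. Perform high-throughput SELEX with full-length protein and 101-bp random inserts. Derive full-length matrices from enriched seeds and their single-mismatch neighbors. Permit several per arrangement, and impose the monomer on neither half.

2. Scan real and shuffled peaks with every matrix, initially at p = 0.00001. Enrichment equals real hits divided by shuffled hits.

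3. Substitute the informative bases of any altered half and repeat the scan. Matches should decline severalfold. If they hardly move, the normal half may explain the enrichment.

4. Score bound and unbound 200-bp genomic windows by their best match. Compare the area under the precision–recall curve for monomers alone and with each dimer added. A gain supports the altered motif, although accuracy remains low. Widely spaced dimers can add little despite binding strongly.

5. When a matrix comes from another protein, simulate selection using only the studied protein's own looser motif. If the enrichment reappears, motif overlap suffices to explain it.

6. Verify dimer binding by gel shift over a range of protein concentrations, using intact, mutated-half and single-site probes.

Counting remains sound where both halves resemble the monomer, as in AtMYB2's everted sites at 7–10 bp. The investigator should therefore count at wide spacings, use matrices at tight ones, and regard unenriched tight spacings as unresolved in the meantime.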